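Where does the error in an assumption go? Biochemists often count a flavoprotein's radicals by fitting absorbance with spectra of the isolated proteins. A binding partner can weaken the radical's absorbance, possibly by shielding it, and the error emerges as a low count.

Epidemiologists estimating dengue prevalence without confirmed diagnoses may assume that cases and non-cases each have the same blood profiles everywhere. Their estimates can run high, probably because site differences are read as disease. Both calculations pass the error to the quantity being sought.

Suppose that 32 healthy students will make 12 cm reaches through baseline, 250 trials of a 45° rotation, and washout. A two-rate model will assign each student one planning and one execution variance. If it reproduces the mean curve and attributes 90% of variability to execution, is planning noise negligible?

Constant planning variance corresponds to the borrowed spectrum or blood profile, and its error passes into the fitted shares. Execution's share is probably too high, which the mean curve cannot reveal.

Planning noise appears to grow with the fast state, x_f, so a constant understates it. Refit with fast planning variance s² + κ²x_f², and separately with error-dependent execution noise. Subtract noise-free trajectories, then compare lag-one autocovariance in 21-trial windows with simulations. This distinguishes the two more clearly than AIC, because planning noise raises it and execution noise lowers it. If scaling wins, replace the single percentage with the fitted noise parameters and trial-averaged fast planning variance.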